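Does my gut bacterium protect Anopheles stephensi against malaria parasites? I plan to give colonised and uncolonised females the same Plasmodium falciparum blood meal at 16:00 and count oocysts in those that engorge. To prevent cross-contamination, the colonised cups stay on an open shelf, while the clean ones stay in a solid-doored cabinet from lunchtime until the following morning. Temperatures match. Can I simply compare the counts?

Match the lighting first. In Anopheles coluzzii, darkness around the meal raises oocyst prevalence and intensity despite equal feeding times and similar meal sizes, so your cabinet controls could make the bacterium look protective. Use separate, identical opaque boxes, with both groups represented in each location. Keep everyone dark for three hours beforehand, under foil while feeding, and boxed for about 18 hours afterwards. The effect is unverified in your species, so check it by splitting clean mosquitoes between dark and lit cups in one incubator over several feeds.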